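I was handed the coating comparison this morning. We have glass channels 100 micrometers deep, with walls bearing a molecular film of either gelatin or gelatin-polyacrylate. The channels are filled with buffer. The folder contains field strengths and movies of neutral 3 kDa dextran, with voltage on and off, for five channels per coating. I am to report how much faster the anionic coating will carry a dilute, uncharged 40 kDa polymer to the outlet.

A neutral tracer's mobility can depend on its size when it travels through a polymer network. Even dilute gelatin can slow larger tracers, and anionic blends can favor them, although findings vary and I would check several sizes in any gel-filled channel. My channels contain only buffer, with the polymer confined to the walls. Both solutes are thousands of times smaller than the opening, so both ride the same flow. I will subtract voltage-off speed from voltage-on speed, divide by field, and apply the resulting coating ratio to the 40 kDa polymer.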